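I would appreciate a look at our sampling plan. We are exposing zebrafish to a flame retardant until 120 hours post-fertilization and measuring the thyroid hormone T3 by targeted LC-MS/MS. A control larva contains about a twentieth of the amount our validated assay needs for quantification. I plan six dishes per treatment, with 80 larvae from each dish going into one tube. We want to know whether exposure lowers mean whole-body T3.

Go ahead with 80 per tube. Pooling sacrifices individual differences needlessly when one larva already gives enough signal, as it can in untargeted Q-TOF profiling, although labs disagree on how reliably. Your single larva falls twentyfold short of quantification, so the added tissue is necessary, and pools suit a question about means.

Eighty should put controls at about four times the limit, leaving room for a decrease. Verify that margin on a spare pool. Then keep larval numbers equal and compare treatments with each dish counted as one replicate.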